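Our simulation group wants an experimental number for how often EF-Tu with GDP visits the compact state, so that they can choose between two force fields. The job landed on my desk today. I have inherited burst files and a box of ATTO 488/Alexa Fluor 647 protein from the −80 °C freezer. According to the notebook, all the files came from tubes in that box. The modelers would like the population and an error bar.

I could fit the files tonight, but none represents never-frozen protein. Thawing labeled EF-Tu can produce a false population at efficiency 0.9–1, next to the real compact peak around 0.82. With artifact fraction f, I would report f + (1 − f)p for a true population p and might reward the force field that closes too readily. A tight error bar would not reveal that, and clipping the upper bins would lose real molecules.

I need newly labeled protein, kept dark on ice and measured promptly. I'll incubate it at 0.5–1 µM with 10 mM GDP for two hours at 37 °C, then dilute to 50–100 pM with 1 mM GDP and 0.1 mg/mL BSA. A parallel sample with a nonhydrolyzable GTP analog should shift toward compact. The modelers get a value from at least three measurements covering two purifications.

The box becomes my backup. How often tubes go wrong is unknown, so each must pass separately: with GDP, its doubly labeled fraction above 0.9 must match my fresh reference within replicate scatter.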